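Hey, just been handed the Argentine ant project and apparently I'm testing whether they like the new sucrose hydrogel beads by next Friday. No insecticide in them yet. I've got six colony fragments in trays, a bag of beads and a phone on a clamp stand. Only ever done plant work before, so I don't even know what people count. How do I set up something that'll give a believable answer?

Give each tray a choice between sucrose beads and water-only beads, and count the ants touching each pile in timed photos. Each tray is one replicate, like a pot, however many photos you take.

1. Check whether the beads come loaded. If they're dry, soak some overnight in 25% sucrose (25 g made up to 100 mL) and some in water. If they're loaded, ask for blanks, or use wet cotton as a rougher control.

2. Check that the trays have similar numbers of workers and a working escape barrier, usually Fluon on the walls. Remove food for 48 hours, leaving water.

3. Put about 1 g of each bead type, blotted, on separate flat plastic lids, 10 cm apart and equally far from the nest. Put sucrose on the left in three trays and on the right in three.

4. Photograph both lids every five minutes for an hour with an interval timer app. White paper under clear lids makes counting easier. With one phone you can do all six trays in a day, but practise on one first to check focus and glare.

5. Feed them overnight, remove food for another 48 hours, and repeat with sides swapped. Use fresh lids and paper, because these ants follow old trails.

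6. Average the counts to get one sucrose and one control value per tray. Plot the six pairs and use a paired Wilcoxon test. All six favouring sucrose gives a two-sided p of about 0.03. Mention it if the fragments came from one collection site.

If hardly any ants come, offer a drop of sugar water. Crowding around that points to a problem with the beads, while ignoring it suggests they need another day without food.

If time allows, also test the beads against the same sucrose solution on cotton. Beating water shows they accept the beads, but rivalling the liquid is better evidence of a good bait.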